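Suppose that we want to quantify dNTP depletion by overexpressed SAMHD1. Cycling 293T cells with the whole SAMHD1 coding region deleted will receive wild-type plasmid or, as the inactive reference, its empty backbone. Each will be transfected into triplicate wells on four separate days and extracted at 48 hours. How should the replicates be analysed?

Every estimate will rest on one condition taken to have no activity. Such baselines mislead when a function is merely suppressed and abundance magnifies what remains. Repressed T7 promoters, for instance, leak more as their polymerase becomes more plentiful. Likewise, SAMHD1 D137A, a regulatory mutant inactive when purified, can partly deplete dNTPs when overexpressed. Reports conflict, so its users should check it against a catalytic-site null.

Residual activity requires some enzyme, however, and these reference cells have no gene from which to make it. The ordinary analysis therefore holds. Normalise each dNTP to cell number, average the triplicates, and calculate each day's log ratio of wild type to backbone. Report the back-transformed mean and confidence interval, with n = 4.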